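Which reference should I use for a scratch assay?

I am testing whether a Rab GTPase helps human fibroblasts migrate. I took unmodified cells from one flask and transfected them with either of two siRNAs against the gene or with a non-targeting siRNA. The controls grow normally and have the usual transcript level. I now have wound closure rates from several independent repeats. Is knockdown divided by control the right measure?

Use knockdown divided by the non-targeting control, as you planned. That kind of ratio can mislead when a gene's only copy has been put under a switchable promoter, since the supposed control may already be partly defective despite normal growth and RNA. Such lines need comparison with wild type and a native-promoter add-back. You started from unmodified fibroblasts, so your controls retain their own alleles and promoters. Calculate the ratio within each repeat, check that both siRNAs lower the transcript and agree, and report the knockdown effect with its confidence interval.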